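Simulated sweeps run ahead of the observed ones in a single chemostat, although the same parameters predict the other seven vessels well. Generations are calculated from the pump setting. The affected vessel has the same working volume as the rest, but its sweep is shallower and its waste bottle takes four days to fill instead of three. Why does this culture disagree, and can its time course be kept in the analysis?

This vessel is almost certainly getting only about 75% of the intended flow. The pump setting therefore overstates its generations by a third, making the sweep look late and shallow. You can probably keep the time course.

- Weigh a timed effluent collection before adjusting anything, then look for worn or pinched tubing, a loose pump cassette or a blockage.
- Recalculate generations as cumulative effluent volume divided by working volume, divided by ln 2. A nominal 100 becomes about 75.
- Rerun the comparison without refitting the parameters.

If the curves align, keep the vessel and report the correction, checking that your conclusions hold without it. If they still differ, or bottle records cannot establish the flow history, analyse it separately, since slower dilution can itself change selection.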